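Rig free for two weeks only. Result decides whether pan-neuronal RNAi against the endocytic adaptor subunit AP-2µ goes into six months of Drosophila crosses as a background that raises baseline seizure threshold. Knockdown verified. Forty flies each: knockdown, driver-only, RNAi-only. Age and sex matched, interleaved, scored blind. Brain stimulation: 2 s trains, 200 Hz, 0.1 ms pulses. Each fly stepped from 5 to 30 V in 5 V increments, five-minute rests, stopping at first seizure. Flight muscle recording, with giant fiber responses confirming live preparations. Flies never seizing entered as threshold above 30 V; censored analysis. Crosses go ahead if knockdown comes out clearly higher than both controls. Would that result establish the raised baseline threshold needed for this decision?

The quantity needed is the seizure threshold of a previously unstimulated fly. The quantity measured is the first voltage producing a muscle-recorded seizure after all lower steps have been delivered.

Matching, interleaving, blinding and both parental controls address handling and transgene effects. Censoring properly handles flies that never seize, and giant fiber responses exclude dead preparations.

Stimulation history remains. Each train contains 400 pulses, so a fly tested at 30 V has already received 2,000. Trains that cause no seizure still drive synaptic release and can reduce susceptibility to the next train. An identical staircase cancels this effect only if the genotypes recover equally. However, AP-2 helps regenerate synaptic vesicles and retrieve their proteins, so recovery is precisely what the knockdown may slow. Five minutes could suffice for controls while leaving knockdown synapses progressively depressed. A surviving giant fiber response does not exclude this, because that pathway has a large safety margin and does not report recovery in the circuits that initiate seizures.

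A knockdown fly with a normal initial threshold could therefore become resistant during the lower steps and seize late or never. This carryover is unmeasured, but it would produce exactly the result that triggers six months of crosses, and neither more flies nor censoring would remove it. Longer rests would still require an assumption about recovery, whereas a fly's first train has no such history.

A higher staircase threshold would thus not establish a raised baseline. The two weeks should instead be spent giving each fly one train at a randomly assigned voltage, using three or four levels spanning the control threshold and putting the time saved on rests into more flies. The crosses should proceed only if the knockdown's first-train seizure probability curve lies at clearly higher voltages than those of both controls.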